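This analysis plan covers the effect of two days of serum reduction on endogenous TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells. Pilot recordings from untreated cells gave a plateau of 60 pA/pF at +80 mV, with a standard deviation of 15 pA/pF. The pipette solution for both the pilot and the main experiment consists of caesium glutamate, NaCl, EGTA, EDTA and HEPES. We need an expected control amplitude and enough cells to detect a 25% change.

The usual approach is to carry the pilot amplitude and variance straight into the power calculation, which misleads if MgATP is added after a nucleotide-free pilot. Native TRPM6 gives only partial protection from MgATP, with an IC50 near 3.2 mM, so 5 mM would leave about 30% of the current. Here, however, the pipette contains no nucleotide at either stage. The pilot values therefore apply directly, and we will use them without correction.

The expected control amplitude is 60 pA/pF, and the target difference is 15 pA/pF. For 80% power at a two-sided 5% level, the approximation n = 16 × (SD/difference)² gives 16 cells per group. We will record 20 per group to allow for exclusions, interleaving treated and untreated cells across several cultures.

The outcome will be outward current at +80 mV after full development, around 400 seconds, divided by cell capacitance. Recordings must have a stable seal and show outward rectification. We will report the difference between groups with its 95% confidence interval, accounting for culture in the model.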